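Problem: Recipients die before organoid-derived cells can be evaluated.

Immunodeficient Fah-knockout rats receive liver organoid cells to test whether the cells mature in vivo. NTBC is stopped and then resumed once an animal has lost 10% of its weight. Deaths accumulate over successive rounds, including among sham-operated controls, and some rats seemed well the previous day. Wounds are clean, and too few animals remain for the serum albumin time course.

Likely cause: Deaths among shams point to host management. In rats, ALT and AST can climb without a matching fall in weight, so the drug comes back too late.

Remedy: Decide the length of injury in advance. Return current animals to 5 mg/L NTBC and seek veterinary review. For the next cohort, run an eleven-day cycle beginning seven days before grafting, with days 1 to 7 on 0.2 mg/L and days 8 to 11 on 5 mg/L. Arrange weekend cover, as routinely running two days over can cost about half the rats. Keep weighing to identify animals needing earlier rescue or euthanasia.

Inadequate fixes: A tighter threshold still relies on the same poor signal. Staying at 0.2 mg/L without breaks typically kills in about three weeks.

Verification: This regimen is thinly tested and may need adjusting for your colony. Cycle a few ungrafted animals, and choose the longest phase that produces clear enzyme rises with acceptable survival and fibrosis. Keeping hosts alive does not guarantee that organoid cells will engraft.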